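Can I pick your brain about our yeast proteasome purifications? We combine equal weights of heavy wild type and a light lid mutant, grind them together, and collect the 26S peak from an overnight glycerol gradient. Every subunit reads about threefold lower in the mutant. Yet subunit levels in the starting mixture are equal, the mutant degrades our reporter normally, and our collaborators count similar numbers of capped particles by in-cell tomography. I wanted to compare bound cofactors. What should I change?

Shorten the purification. The mutant 26S is probably intact in cells but falls apart after lysis, leaving less in your peak.

Try a one-hour capture through a tagged base subunit at 4°C, with 2 mM ATP, 5 mM MgCl2, 10% glycerol, ATP regeneration and minimal salt. Purify the strains separately and mix the eluates, because cofactors can exchange between heavy and light particles. Swap labels and normalize each cofactor to the subcomplex it binds.

To confirm the cause, compare fresh and overnight lysates from each strain on native gels, or look for excess light core and lid in slower gradient fractions.

If the mutant still dissociates, crosslink cells before grinding, starting with 0.5% formaldehyde for ten minutes. I wouldn't simply rescale the existing data, since the surviving particles may be unrepresentative.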